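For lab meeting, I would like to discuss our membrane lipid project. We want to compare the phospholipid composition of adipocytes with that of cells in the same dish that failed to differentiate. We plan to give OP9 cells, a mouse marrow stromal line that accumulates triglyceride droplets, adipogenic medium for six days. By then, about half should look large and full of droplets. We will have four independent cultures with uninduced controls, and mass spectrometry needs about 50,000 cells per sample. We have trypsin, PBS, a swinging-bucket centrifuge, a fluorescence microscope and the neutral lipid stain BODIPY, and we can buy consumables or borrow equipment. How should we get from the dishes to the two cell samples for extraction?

Each lipid profile will describe whatever reaches the extraction tube, so let's follow a fat-laden cell there. It has to detach, survive handling and end up in the fraction we keep. The obvious route is to trypsinize, pellet, stain with BODIPY and sort. But the fattest cells may float and be poured away with the supernatant, and a sorter could rupture others. We could still collect 50,000 positive events, mostly from the least developed adipocytes.

Could we just spin in PBS and compare floaters with the pellet? That works for adipocytes from fat tissue, but let's check it for these. Triglyceride has a density near 0.91 g/ml and the rest of a cell is around 1.06, so a cell must be nearly 40 percent fat by volume to float in PBS. A day-six OP9 cell can look packed with droplets while falling short of that. We would risk having few floaters and a supposedly undifferentiated pellet full of adipocytes.

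A denser liquid fixes this. At about 1.03 g/ml, cells with more than roughly a fifth of their volume as fat stay up, while lean cells sink. Those figures are estimates, but isotonic iodixanol is easy to buy and adjust. Yield should not limit us, since a confluent ten-centimeter dish holds many times what we need. Brief trypsinization worries me little because both populations experience it together. Droplet surfaces will contribute some phospholipid, so the result describes whole cells.

So I would trypsinize each dish, layer the entire suspension over that iodixanol cushion without pelleting first, and spin gently in the swinging buckets with the brake off. Pool the surface and interface cells with a wide-bore tip as adipocytes, and take the pellet as the lean sample. Process the uninduced cultures the same way.

I am fairly confident in the separation, though less so in the exact density. Try a spare dish first, counting intact cells in each fraction under BODIPY and transmitted light, and make the cushion denser if droplet-rich cells reach the bottom. Then extract equal cell numbers from the four pairs.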